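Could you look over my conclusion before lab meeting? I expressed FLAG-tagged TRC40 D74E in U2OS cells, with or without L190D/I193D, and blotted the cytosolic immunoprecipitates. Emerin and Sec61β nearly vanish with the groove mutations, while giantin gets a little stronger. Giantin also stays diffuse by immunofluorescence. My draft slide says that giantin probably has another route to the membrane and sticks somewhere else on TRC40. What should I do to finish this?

The natural move is to label giantin groove-independent and search for its other route, but your data do not justify that. Sec61β has backup routes and still loses binding, so redundancy cannot predict which proteins remain.

The better clue is giantin's central transmembrane histidine, which it shares with golgin-84 and CASP. Your aspartates may create a negative patch that suits these segments while excluding emerin.

1. Build D74E/L190K/I193K and run it beside both existing baits, wild type and empty vector. Use ultracentrifuged cytosol with no detergent or crosslinker.

2. Express giantin per unit of FLAG bait, relative to D74E. Blot golgin-84 as a comparison for charge-sensitive binding.

3. If lysines reduce giantin recovery, favor charge-sensitive groove binding. If it persists with both charges, another mode becomes plausible. Related golgins do not all respond alike.

4. Use digitonin washout to check that the diffuse pool is cytosolic.

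5. Mutate the histidine, because its causal role is still a hypothesis.

For now, have the slide say that giantin is retained by the aspartate mutant.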